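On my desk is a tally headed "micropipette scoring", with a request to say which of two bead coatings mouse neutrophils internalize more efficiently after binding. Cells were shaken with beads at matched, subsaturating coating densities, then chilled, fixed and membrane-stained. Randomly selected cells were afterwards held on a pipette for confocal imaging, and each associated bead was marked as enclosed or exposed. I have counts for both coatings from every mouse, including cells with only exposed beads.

The heading made me pause, because engulfment counts can overrate a weak opsonin when someone uses a pipette to present beads to living cells. The extra contact or handling may encourage uptake that would seldom follow a chance meeting. These cells, however, were already fixed when the pipette first touched them. Every bead had been bound, and either swallowed or left outside, during shaking. Holding a dead cell steady cannot have prompted it to eat.

So I will analyze the tally in the normal way. For each mouse and coating, I will divide enclosed beads by all cell-associated beads. Cells with only exposed beads stay in, since they show binding that did not lead to uptake. I will then compare the coatings as pairs within mice, treating the mouse as the replicate, and put an interval on the difference.

If one coating consistently has the larger enclosed share, I will name it as the more efficient one for these beads and conditions. The existing counts are the right data, and they need no adjustment.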